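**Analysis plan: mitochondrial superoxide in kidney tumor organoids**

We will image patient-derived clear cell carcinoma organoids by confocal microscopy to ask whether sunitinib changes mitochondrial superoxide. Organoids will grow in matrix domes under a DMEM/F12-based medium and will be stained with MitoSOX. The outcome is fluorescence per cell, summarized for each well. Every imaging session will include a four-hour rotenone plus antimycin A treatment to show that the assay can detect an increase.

**Rationale.** The medium for the positive control must be settled first. In certain renal carcinoma lines, 4–6 hours with these inhibitors hardly changes MitoSOX while glucose is available. The increase is large without glucose, although withdrawal itself contributes little. A control run only in growth medium could therefore make us reject a working assay. Findings vary among laboratories, and the behavior is not established in organoids or our medium, so a pilot will decide for each donor.

**Pilot procedure.**

1. We will prepare glucose-free medium, checking supplements for glucose, and restore the normal concentration to half of it. Domes will be rinsed repeatedly in their assigned medium to limit carryover.
2. Replicate wells in each medium will receive either vehicle or 0.5 µM rotenone with 100 µM antimycin A for four hours. This is an unusually large antimycin dose, but we cannot assume that others behave alike.
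3. Staining will start from the cell line conditions of 5 µM MitoSOX for 30 minutes and a PBS wash. We will confirm that dye reaches the depth imaged.
4. A far-red viability stain will mark dead cells for exclusion, because glucose deprivation can kill cells rich in the cystine transporter SLC7A11 within hours. Propidium iodide overlaps with MitoSOX and will not be used.
5. Laser power, gain, pinhole and imaging depth will be held constant.
6. We will calculate median live-cell intensity for each well and divide inhibitor values by vehicle values from the same medium.

**Decision rule.** A clear increase with glucose will keep that donor's control in growth medium. If neither medium gives one, we will examine staining and acquisition before proceeding, without concluding that superoxide is absent. If the increase appears only without glucose, every session for that donor will include the glucose-free control and its matched vehicle.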